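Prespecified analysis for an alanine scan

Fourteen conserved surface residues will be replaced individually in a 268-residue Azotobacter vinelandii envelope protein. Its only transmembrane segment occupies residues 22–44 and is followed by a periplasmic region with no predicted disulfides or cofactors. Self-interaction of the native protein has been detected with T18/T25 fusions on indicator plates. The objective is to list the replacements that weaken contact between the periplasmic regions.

The primary comparison will use residues 43–268, tagged N-terminally and lacking a signal peptide, so that both fusions reside in the cytoplasm. Retaining the anchor would preserve orientation but could make every replacement appear harmless.

Provided the wild-type fragment signals strongly above vector controls, each replacement will be tested in both partners. Reduced color with normal protein abundance will count as weakened contact, even if the corresponding full-length pair remains dark blue. Since this design's generality is uncertain, in-cell crosslinking of the complete protein will check selected positive and negative calls.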